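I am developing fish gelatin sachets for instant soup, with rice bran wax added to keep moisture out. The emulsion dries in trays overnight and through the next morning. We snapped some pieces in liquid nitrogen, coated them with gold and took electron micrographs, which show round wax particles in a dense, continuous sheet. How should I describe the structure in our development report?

For now, write that the matrix contains wax particles and that surface enrichment has not been excluded. Fracture images mostly show topography, so a waxy zone can merge invisibly into the gelatin beside it. The evidence for such missed layers is qualitative and narrow, so test your own recipe as follows.

1. Dissolve Sudan III in the molten wax, then emulsify and cast as usual. Hold spare emulsion at the drying temperature for the full drying time. A colored cream is a warning.
2. View cross-sections at about 200× by differential interference contrast, alongside plain gelatin film to rule out edge effects. This is the deciding observation, so inspect both margins for red bands.
3. Survey several areas of each face by SEM at 1000–2500× for crusts or irregular coatings. Include the tray side, where wax can collect even though it floats.
4. Compare gloss, contact angle and vapor permeability with the plain film, as supporting evidence only.

Bands plus internal particles mean the film is partly stratified. Write "dispersed" if dye runs throughout and the surface checks agree.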